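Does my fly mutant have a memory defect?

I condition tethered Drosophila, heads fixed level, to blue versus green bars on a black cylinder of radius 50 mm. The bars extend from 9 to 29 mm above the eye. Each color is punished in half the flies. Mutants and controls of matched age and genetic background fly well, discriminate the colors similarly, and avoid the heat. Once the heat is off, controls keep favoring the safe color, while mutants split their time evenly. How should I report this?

Best answer: The usual reading is that good avoidance followed by no preference means defective memory, and its flaw is that pattern placement can produce the same result. On black, even normal flies can show almost no memory for bars at or below eye level. An upward-pitched head can also impair memory by lowering the image in the visual field.

Your dimensions settle that question. Elevation is arctan(height/radius), so your edges lie at about +10° and +30°, centering the bars at +20°. With level heads, that is the recommended position for color, and your controls do remember. The usual reading stands, and the bars can stay where they are.

For each fly, calculate (safe time − punished time)/total time during the heat-off test. Weight the two punished colors equally, then compare genotypes directly, for example with a Mann-Whitney test. Significance in controls and its absence in mutants would not alone establish a difference. If the direct comparison holds, report impaired color memory in this assay, with the effect size, its confidence interval, and your discrimination and avoidance data.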